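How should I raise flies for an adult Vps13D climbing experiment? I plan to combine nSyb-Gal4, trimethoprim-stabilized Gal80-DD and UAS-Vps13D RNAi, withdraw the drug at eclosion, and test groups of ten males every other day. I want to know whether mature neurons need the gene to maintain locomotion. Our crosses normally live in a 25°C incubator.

Most people would just add 1 mM trimethoprim at 25°C, but Gal4 stays substantially active there. Your males would emerge already climbing poorly, and developmental damage would pass for fast degeneration.

Keep the cross on 1 mM trimethoprim at 18°C until eclosion, which makes repression much more complete. Then transfer the new adults to plain food at 25°C. Compare them with a control RNAi for day-1 climbing, and examine larval motoneuron mitochondria too, because climbing misses faint leak. Report anything abnormal before induction as developmental.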